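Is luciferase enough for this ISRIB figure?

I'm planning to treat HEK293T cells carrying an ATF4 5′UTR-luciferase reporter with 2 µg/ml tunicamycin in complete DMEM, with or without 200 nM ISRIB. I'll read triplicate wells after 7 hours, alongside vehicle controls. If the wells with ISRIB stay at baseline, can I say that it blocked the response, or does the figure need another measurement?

Yes, you can say that, and the reporter is enough for this figure.

The case in which a flat reporter signal misleads is cysteine/methionine starvation. In HEK293T cells lacking those amino acids, 200 nM ISRIB prevents the luciferase increase while some induced endogenous ATF4 persists. Someone doing that experiment needs a blot before claiming a complete block.

Your cells will be in complete DMEM, and your stress is tunicamycin. With that ER stressor, in this line and at this ISRIB dose, the endogenous protein is blocked along with the reporter, so the luminescence gives the right answer.

Run the four usual groups, which are vehicle, ISRIB alone, tunicamycin alone and both drugs. Keep the solvent concentration equal, subtract background, and express each group relative to vehicle. Make sure tunicamycin alone gives a clear induction, and repeat on separate days so that your error bars reflect independent experiments. If the combination stays at baseline, write that ISRIB blocked the tunicamycin-induced response.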